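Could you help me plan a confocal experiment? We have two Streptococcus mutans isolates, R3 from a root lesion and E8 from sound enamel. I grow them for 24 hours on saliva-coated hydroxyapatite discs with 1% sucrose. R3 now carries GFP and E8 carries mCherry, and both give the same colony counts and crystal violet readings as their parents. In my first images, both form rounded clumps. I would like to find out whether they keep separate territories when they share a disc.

The usual plan would be to mix the two strains you have, trusting the counts and staining, but that leaves you unable to tell whether the clumps belong to the isolates or to their constructs. An mCherry construct can make one clinical isolate aggregate and have no visible effect on another. E8 might naturally form a lawn and only resemble R3 because of its label. Bulk measurements can stay level through a large structural change.

Your priority is therefore to make R3-mCherry and E8-GFP and examine single-strain architecture. Grow the four labeled strains and two unlabeled parents on separate discs, in three or more independent runs, with fluorescent dextran to reveal glucan. Give every disc the same counterstain, spectrally distinct from the other signals, and record at least five stacks per disc. Score lawn or aggregate form, and measure coverage, aggregate size and thickness in the counterstain channel.

Exclude any labeled strain whose departure from its parent is consistent and exceeds the variation between replicates. Hold the green strains to the same standard as the red ones.

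Only then assign colors. If E8-mCherry alone fails, pair R3-mCherry with E8-GFP, and keep the original pairing out of all averages. If all four pass, grow both pairings and check that the territories follow the isolates when the colors are exchanged. If you cannot assemble a valid pair, rebuild with a different reporter or vector.

Finally, grow the selected strains individually and at 1:1, keeping the total inoculum constant. Quantify height, volume per area and overlap for each isolate. Inspect side views, since stacked layers can look intermingled from above. Compare each partner with that same labeled strain on its own.

Your clumps may well be real. Support for this artifact is limited, its frequency is unknown, and the fluorescent protein itself has not been shown to cause it. The parent and color-exchange controls rest on reasoning rather than formal testing, but they let you check your own strains.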